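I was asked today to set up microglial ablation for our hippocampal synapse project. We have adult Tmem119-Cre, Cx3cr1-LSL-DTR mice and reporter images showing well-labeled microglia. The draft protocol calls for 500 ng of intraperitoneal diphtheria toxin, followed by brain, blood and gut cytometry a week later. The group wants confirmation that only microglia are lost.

My tissue list should come from where both genes are expressed, so I will start with an organ-wide atlas. Lung is already essential: its adult interstitial macrophages express both, and roughly a tenth of our planned dose clears them while sparing microglia. The draft would miss that entirely. I will run 0, 50, 150 and 500 ng with receptor-negative controls, counting these cells separately alongside microglia on days 1, 3 and 7. Day 1 matters most, because the lung can empty before the brain responds and refill by our usual harvest.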